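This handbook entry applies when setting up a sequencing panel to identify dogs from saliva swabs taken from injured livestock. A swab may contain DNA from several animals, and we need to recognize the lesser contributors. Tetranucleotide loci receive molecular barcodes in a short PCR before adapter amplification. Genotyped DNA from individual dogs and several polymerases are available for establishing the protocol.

1. Compare barcoding enzymes on the same single-dog DNAs, with the adapter enzyme fixed. Stutter can imitate a second dog, and it can differ twofold between proofreading enzymes with DNA-binding domains, so specifications cannot settle the choice.
2. Make Phusion Hot Start II the first candidate, since it may stutter half as much as SuperFi II. That expectation has limited support and needs checking on canine loci.
3. Use real barcoding conditions, because scarce enzyme and primers can leave few reads on target. For Phusion, start with 0.1 U per 10 µL, 40–100 nM of each primer and four cycles. Record the fraction of reads assigned to loci.
4. Divide n−1, n+1 and other erroneous reads separately by each locus's assigned reads. Repeat after consensus, requiring three reads per family. Expect the ranking to persist, because early slips can capture whole families.
5. Select a low-stutter enzyme with adequate yield before tuning adapter PCR, which can matter less despite its extra cycles.
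6. Remeasure thresholds whenever an enzyme or lot changes, since the background may shift.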